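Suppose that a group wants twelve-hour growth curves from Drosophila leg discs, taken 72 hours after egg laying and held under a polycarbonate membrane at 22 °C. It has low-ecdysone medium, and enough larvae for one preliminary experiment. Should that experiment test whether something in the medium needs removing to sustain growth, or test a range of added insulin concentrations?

Both options concern an organ deprived of the animal around it. It is natural to list what the animal provided and forget what it took away. Yet tissue exposed to an uncleared inhibitor can stop growing even when well supplied, and a stimulant may mask the problem without identifying it.

In wing discs of the same age, the inhibitor is probably extracellular adenosine, which larvae eliminate with secreted deaminases. Leg discs may share the difficulty, although this is only a suspicion. If they do, their curves would run too low, and a response to insulin could be misread as proof that insulin deficiency was responsible.

The first experiment is the better start. Qualitative experience with young wing discs favours adding adenosine deaminase at about 8.3 ng/ml, whereas the hormone analogue methoprene reportedly gives no benefit. Mix 41.5 µl of a fresh 10 µg/ml enzyme dilution into 50 ml of medium, and give sibling leg discs either this or vehicle from dissection. Score volume growth and mitoses in the final hours. If the enzyme prolongs growth, keep it in the medium. If growth stalls regardless, move on to oxygen supply, compression and insulin signalling.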